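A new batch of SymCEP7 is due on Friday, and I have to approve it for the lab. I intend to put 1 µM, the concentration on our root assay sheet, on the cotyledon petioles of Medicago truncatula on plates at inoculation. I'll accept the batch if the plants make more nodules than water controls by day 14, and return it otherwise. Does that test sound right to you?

Reusing the root concentration is the natural choice, but it would have you return good peptide, because active SymCEP7 at 1 µM on petioles decreases nodule number. Even 100 nM would look like a dead batch. Petioles give an increase at 10 pM to 10 nM, so reserve 1 µM for roots, pretreated for around 48 hours.

Make up the new batch at 10 nM, start the 10 µl droplets at inoculation as planned, and refill them daily for five days. Approve it if those plants have clearly more nodules than the controls on day 14.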